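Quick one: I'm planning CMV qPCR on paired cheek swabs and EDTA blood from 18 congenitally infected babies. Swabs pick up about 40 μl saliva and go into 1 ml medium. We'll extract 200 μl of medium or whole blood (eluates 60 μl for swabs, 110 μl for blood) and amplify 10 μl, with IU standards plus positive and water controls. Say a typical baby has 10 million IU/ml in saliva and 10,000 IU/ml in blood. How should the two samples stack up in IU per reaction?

A swab carrying 40 μl of saliva at 10 million IU/ml delivers 400,000 IU into roughly 1 ml. Extracting 200 μl takes about 80,000 IU, and amplifying 10 of the 60 μl gives about 13,000 IU. For blood, 200 μl contains 2,000 IU, and amplifying 10 of the 110 μl gives about 180 IU.

The larger blood eluate could exaggerate the difference, but only by 110/60, or 1.8-fold. That cannot explain the gap, and it is outweighed by the roughly 25-fold dilution of saliva in medium, which acts in the opposite direction.

Recovery and inhibition may also differ between whole blood and swab medium, and shared standards would not cancel that difference. A roughly twofold effect is plausible, but erasing the gap would require the swab workflow to perform about 70 times worse, when blood is usually the harder matrix.

The expectation is therefore about 13,000 IU per swab reaction and 180 IU per blood reaction before extraction losses. The swab should be roughly 70-fold higher, or about six cycles earlier, with both readily detectable. Correcting each for its own volumes restores the original 1,000-fold difference.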